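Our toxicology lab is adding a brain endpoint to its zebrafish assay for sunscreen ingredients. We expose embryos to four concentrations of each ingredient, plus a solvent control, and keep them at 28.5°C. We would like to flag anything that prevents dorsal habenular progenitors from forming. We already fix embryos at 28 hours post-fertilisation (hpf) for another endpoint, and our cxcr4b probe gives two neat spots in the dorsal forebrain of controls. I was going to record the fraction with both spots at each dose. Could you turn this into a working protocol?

The most important change is to fix later. At 28 hpf, those spots are mainly projection neurons of the pineal, which also express cxcr4b and sit on either side of the midline. Habenular expression is still absent or confined to a few cells on the left. An ingredient could eliminate the progenitors, leave both spots intact and pass your screen.

1. Fix one batch per dose at about 36 hpf and another at 48 hpf. If exposure slows development, match embryos to controls by stage.
2. On the first batch, combine fluorescent cxcr4b in situ hybridisation with HuC/D immunostaining and a nuclear stain. Collect confocal sections from the dorsal side.
3. Outline the pineal, then score the left and right habenulae beside it separately. Draw boundaries by anatomy, since HuC/D labels neurons in both structures.
4. Accept a run only if essentially all solvent controls show habenular signal. The timing rests on limited evidence, so this also checks it in your facility.
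5. Stain the second batch for brn3a, which marks post-mitotic habenular neurons, and exclude the adjacent tectum from the score.
6. Check retinal cxcr4b, tectal brn3a and pineal HuC/D. If they persist, failed staining or a general block to neurogenesis is unlikely to explain a loss. Some exposures may affect the pineal too.
7. Where signal is reduced, use the nuclei to tell a smaller territory from dimmer cells. Examine pax6a, neurog1 and neurod4 within that territory, as their expression elsewhere can mask a local gap.

Flag loss of both habenular markers as a likely early progenitor defect. Normal cxcr4b at 36 hpf followed by reduced brn3a suggests a later effect. You will need more stages and assays to separate failed specification from delay or cell death. This endpoint does not cover the ventral habenula, which has its own progenitors.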